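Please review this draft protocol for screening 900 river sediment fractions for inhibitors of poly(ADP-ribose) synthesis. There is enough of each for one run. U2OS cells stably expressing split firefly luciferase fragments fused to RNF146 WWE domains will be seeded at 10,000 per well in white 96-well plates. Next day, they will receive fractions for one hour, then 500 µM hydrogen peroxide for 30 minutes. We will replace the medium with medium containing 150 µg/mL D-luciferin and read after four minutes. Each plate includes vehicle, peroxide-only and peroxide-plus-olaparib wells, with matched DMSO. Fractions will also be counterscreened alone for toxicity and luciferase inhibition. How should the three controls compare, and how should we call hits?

I start with the intended behavior. Peroxide damages DNA, PARP1 makes poly(ADP-ribose), and the WWE domains bind it and bring the luciferase fragments together. Polymer should therefore be low with vehicle, high with peroxide and low with peroxide plus olaparib. If light tracks polymer, I would call hits by reduced signal.

But firefly luciferase also needs ATP, and with only luciferin added, the cells must supply it. Strong PARP1 activation drains NAD+, stalls glycolysis and depletes ATP. Thirty minutes of 500 µM peroxide on just 10,000 cells could well do this, and I would not expect recovery during four minutes in fresh medium. Olaparib prevents much of that loss. Peroxide-only wells could thus hold more assembled luciferase yet be dimmer than vehicle, while olaparib restores the light. A real inhibitor could raise the signal, lower it or leave it unchanged.

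Do the counterscreens cover this? They test fractions alone, so they miss an energy collapse that requires peroxide. The plate controls would reveal it, but only once the fractions were spent. Nor can I simply call anything resembling olaparib a hit, since the opposing effects could erase the window or make partial inhibition brighter than either control. I can't tell how far ATP will fall in these particular cells, but the risk of a flattened or inverted assay is too substantial for a single run.

I would hold the fractions and first run a peroxide dose and time course with an olaparib titration, measuring ATP in parallel wells. I would screen only under conditions where ATP stays near vehicle levels, peroxide clearly raises the light, and olaparib lowers it progressively to around vehicle or below. Hits would then be fractions that pass both counterscreens and move the signal toward olaparib by more than three robust standard deviations of their plate's peroxide-only wells.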